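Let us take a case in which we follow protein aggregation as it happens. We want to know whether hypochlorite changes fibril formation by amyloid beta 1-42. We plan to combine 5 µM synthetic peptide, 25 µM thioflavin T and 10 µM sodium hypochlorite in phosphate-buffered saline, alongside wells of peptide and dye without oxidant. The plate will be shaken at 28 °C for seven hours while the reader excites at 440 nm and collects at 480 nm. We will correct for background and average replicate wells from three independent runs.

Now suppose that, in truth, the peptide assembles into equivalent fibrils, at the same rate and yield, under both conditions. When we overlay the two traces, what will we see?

A hypochlorite molecule entering the well meets two possible targets, peptide and dye. Thioflavin T can be oxidised or chlorinated, so the concern is that the treated wells might lose enough reporter to appear inhibited.

The dye is five times more abundant, but the peptide's methionine reacts exceptionally quickly and should take about 5 µM of the oxidant essentially during mixing. The remaining 5 µM meets three histidines, two lysines, a tyrosine and an amino terminus on each peptide, together about 35 µM of further targets. These should consume much of it within seconds to minutes. Some form chloramines that linger, but these are milder and carry no additional oxidising capacity. Fibrils forming over the following hours therefore meet dye in a solution with essentially no free hypochlorite.

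Even if all the oxidant left after methionine attacked dye one for one, 20 of the original 25 µM would survive. That remains a large excess over the binding sites on 5 µM peptide, since each site spans several peptide molecules. With a dissociation constant of roughly a few micromolar, occupancy would fall by only a few percent, and the loss would approach 20% only if binding were far from saturation. Mimicking strong inhibition would require destruction of most of the dye, which this dose cannot readily achieve.

The order of addition could matter somewhat, because dye left waiting with hypochlorite has no peptide to protect it. Even then, about 15 µM or more should remain, and adding oxidant last avoids that exposure.

Given equivalent fibrils formed at the same rate and yield, the two traces should nearly superimpose, with the same lag, rise and half-time and similar plateaus. The treated plateau may be slightly lower, but there should be no substantial false inhibition.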